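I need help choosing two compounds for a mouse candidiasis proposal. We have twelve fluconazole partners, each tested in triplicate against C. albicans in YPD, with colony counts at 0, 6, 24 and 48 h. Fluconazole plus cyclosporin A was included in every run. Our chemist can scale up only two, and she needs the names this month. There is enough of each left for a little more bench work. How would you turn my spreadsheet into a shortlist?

The usual route is to fit kill rates, divide by the cyclosporin rate and advance the top two. That could spend your synthesis budget on compounds whose effect fades. Cultures given fluconazole and cyclosporin A can drop sharply by 24 h and be multiplying at 72 h, while another partner with the same early drop allows no detectable recovery. Your spreadsheet ends too soon to separate these reliably, so use the remaining material on a longer run.

1. Verify that your strain is tolerant. Its fluconazole MIC should rise more than twofold between 24 and 72 h.
2. Retest all twelve from about 10⁵ CFU/ml, with untreated and single-drug controls. Keep cyclosporin as an early reference, and consider fluconazole at 10 µg/ml plus brefeldin A at 15 µg/ml as a sustained one.
3. Sample every flask at 0, 24, 48 and 72 h. Wash the cells and spread 100 µl undiluted on drug-free agar, alongside enough dilutions to count heavy regrowth.
4. Build the shortlist on log₁₀(CFU at 0 h) − log₁₀(CFU at 72 h). Look for at least three logs. Merely beating a regrown cyclosporin culture is weak evidence.
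5. Record 24 h killing separately, along with rebound, which is the final log count minus the lowest. Compare rebound with the spread of your triplicates.
6. Treat compounds below 10 CFU/ml as tied, and separate them with lower doses or larger plated volumes. Run longer if the order is still shifting.
7. Confirm the finalists in a 72 h dose matrix, spotting 2 µl from each resuspended well onto drug-free agar for 24–48 h. Such spots can miss rare survivors.

The regrowth pattern rests on limited work in rich medium, so check it in your reference flasks. Also budget for measuring drug exposure in the mice, because lasting killing in broth establishes neither sterility nor efficacy in an animal.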